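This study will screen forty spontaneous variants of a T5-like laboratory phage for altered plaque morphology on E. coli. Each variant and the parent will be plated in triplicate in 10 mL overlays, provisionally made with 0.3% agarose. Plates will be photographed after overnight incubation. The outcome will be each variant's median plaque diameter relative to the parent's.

We will replace agarose with agar. In soft overlays, agarose cuts plaque width by half or more and counts by about a third; our bet is that its stronger gel holds the phage back. Conventional 0.5-0.75% agar is no refuge, giving tiny plaques and severalfold lower titers. Although 0.3% agar suits routine counting, 0.2% roughly doubles the diameter with similar counts, and size is our outcome. Parent and variants will therefore all be measured in 0.2% agar over a 1.5% base, with extra time allowed for setting.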